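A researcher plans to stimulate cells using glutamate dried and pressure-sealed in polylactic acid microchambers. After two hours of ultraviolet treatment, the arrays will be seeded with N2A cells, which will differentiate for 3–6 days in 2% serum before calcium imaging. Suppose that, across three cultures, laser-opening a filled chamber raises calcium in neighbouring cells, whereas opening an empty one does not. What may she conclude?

She may conclude that the chambers retain an active payload through ultraviolet treatment and several days of culture, and that opening them releases enough to raise calcium in neighbouring cells. The surface works for on-demand local stimulation under these conditions.

The key evidence is the comparison with empty chambers. These receive the same laser treatment and are also ruptured, so light, heat and mechanical disturbance do not readily explain a response seen only with filled ones. Repeating the result in three cultures makes a peculiarity of one preparation unlikely.

Could days on the arrays have poisoned the cells, through either the polymer or seeping glutamate? To overturn the conclusion, such damage would have to create a calcium rise timed to the opening of filled chambers alone. Polylactic acid is well tolerated, degrades very little in six days and is present in both conditions. Chambers of this kind hold tiny amounts, and slow seepage would be greatly diluted in the medium. Serious toxicity or leakage would also tend to weaken the response, by leaving unresponsive cells or depleted chambers, whereas these cells respond when the cargo is released. Prior poisoning is therefore not a credible explanation for the result.

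She can report that laser-triggered release of the glutamate payload evokes calcium responses in nearby N2A cells after 3–6 days of differentiation on the arrays.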